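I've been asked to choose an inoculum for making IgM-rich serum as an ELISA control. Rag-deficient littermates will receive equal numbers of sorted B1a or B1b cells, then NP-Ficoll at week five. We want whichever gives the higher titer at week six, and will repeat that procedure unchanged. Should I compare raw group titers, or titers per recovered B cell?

Unequal dosing would be the first objection, but the cell numbers match. I also notice the long wait after sorting, during which populations can change and take credit for each other's output. B1a recipients can acquire B1b cells and hide a subset difference. Labs disagree about this, so anyone ranking the subsets should check, relating IgM to both counts in every mouse.

That error needs a claim about which cells made the antibody, though, and I'm making none. Any drift is simply part of the procedure that we'll repeat, and its effect is already included in the yield.

I'll compare raw NP-specific titers by group, and choose the inoculum with the higher geometric mean, or the easier sort if they tie.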